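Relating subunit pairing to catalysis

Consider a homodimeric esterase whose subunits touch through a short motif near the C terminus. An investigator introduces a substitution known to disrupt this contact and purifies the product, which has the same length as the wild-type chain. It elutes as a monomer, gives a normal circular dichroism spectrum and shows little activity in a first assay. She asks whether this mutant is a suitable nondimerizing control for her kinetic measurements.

The mutant is suitable. Such substitutions can mislead when placed in an extra, tethered copy of a motif, which meets an intact site at high local concentration and may still block it. That design calls for a scrambled tail. Here nothing has been appended, and every subunit carries the change in its own interface. Proceed normally by measuring initial rates for mutant and wild type at equal concentrations in one buffer, and confirm their oligomeric states under those conditions. Low activity in a folded monomer supports a role for the interface in catalysis.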